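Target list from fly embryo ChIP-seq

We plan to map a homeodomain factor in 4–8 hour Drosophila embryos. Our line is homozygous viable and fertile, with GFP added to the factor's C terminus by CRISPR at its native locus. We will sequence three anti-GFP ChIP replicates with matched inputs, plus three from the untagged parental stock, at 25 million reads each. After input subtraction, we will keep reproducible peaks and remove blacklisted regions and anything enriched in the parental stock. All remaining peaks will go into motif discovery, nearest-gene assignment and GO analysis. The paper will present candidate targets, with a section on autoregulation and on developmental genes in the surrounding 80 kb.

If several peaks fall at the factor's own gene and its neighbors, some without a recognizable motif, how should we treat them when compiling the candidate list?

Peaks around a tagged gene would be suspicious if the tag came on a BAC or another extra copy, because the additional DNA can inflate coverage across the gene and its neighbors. Subtracting input would not necessarily cure that, since multiplying both ChIP and input also multiplies the difference between them. Does your line carry any such additional copy? You put GFP into the native gene by CRISPR, which adds the tag without adding the surrounding 80 kb. The region is therefore at its ordinary copy number in both stocks, and the concern does not arise.

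What remains is a biologically unsurprising pattern. Developmental regulators often have several enhancers and feed back on their own expression. Homeodomain proteins also use weak, degenerate sites and can be recruited by partners, so some real peaks will lack a recognizable motif, here as elsewhere.

Treat these peaks exactly as you treat the rest. If they are reproducible and survive the blacklist and parental filters, include them in motif discovery, gene assignment and GO analysis. List the neighbors as candidate targets and the factor's own gene as a candidate for autoregulation.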